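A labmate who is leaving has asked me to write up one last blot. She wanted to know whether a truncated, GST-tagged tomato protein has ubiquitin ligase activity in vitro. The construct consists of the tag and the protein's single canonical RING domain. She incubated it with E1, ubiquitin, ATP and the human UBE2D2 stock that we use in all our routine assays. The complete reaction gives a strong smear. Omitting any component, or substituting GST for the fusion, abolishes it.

A hurried verdict of "inconclusive" would throw away a sound result. I can see the temptation, since this is a tagged fragment, paired with another species' E2 and controlled mainly by omissions.

That design is troublesome when someone uses a truncated HECT ligase to prove that an untested E2 carries ubiquitin. A HECT domain has its own catalytic cysteine, and chains can sometimes appear with an E2 that is present but chemically inert. Such a claim needs a thioester gel and an inactive E2 mutant.

Her construct, however, is a lone RING domain. It forms no ubiquitin thioester and works by stimulating discharge from the E2, so it depends on the E2's chemistry. Nor is that chemistry in question, because UBE2D2 is a well-established enzyme and this is our working stock. The unknown is the tomato protein, which the no-ligase and GST lanes address directly.

I will prepare the figure with her existing controls and state that the RING fragment promotes ubiquitin conjugation with UBE2D2 in vitro. That sentence needs no new mutant.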